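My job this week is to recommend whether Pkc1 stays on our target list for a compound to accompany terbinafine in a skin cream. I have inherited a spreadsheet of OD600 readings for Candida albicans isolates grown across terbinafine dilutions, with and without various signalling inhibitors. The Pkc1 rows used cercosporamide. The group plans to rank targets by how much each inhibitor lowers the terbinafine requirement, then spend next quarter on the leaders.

The ranking assumes that each inhibitor fairly represents its target in the presence of terbinafine. I can't assume that for cercosporamide. Despite its selectivity, it can fail to enhance this drug and reportedly protects hypersensitive mutants against it. Genetically weakening Pkc1 does sensitise cells to terbinafine, so the spreadsheet could lead us to discard a useful target. Cercosporamide's success with other ergosterol drugs is no reassurance, because compatibility belongs to each pair.

I'll mark Pkc1 as unresolved and get replacement measurements with staurosporine before ranking anything.

1. For each isolate, I'll test staurosporine alone in doublings from about 5 to 1,000 ng/mL, keeping the top dose that allows about 90% growth. I have 37.5 ng/mL as a reference for terbinafine, and I shouldn't simply borrow the roughly tenfold higher fluconazole assay doses.
2. I'll lay out terbinafine gradients in YPD with and without that dose, extending down to concentrations that alone cost less than half the growth. They get 48 hours at 30°C before I read OD600.
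3. I'll calculate (well − blank) / (matching terbinafine-free control − blank). The lowest concentration giving 0.2 or less is the MIC80, and its fold decrease goes into the ranking.
4. For any negative, I'll check staurosporine's activity with micafungin. Separately, I'll look for extra growth with inhibitor where terbinafine normally suppresses it, and for rescue of a hypersensitive strain if we have one. Rescue would mean changing inhibitors and leaving that score blank.
5. I'll apply those interference checks to cercosporamide and the other inhibitors as well. The warning rests on little evidence, and inactivation is unproven, so I want to know how our isolates behave.

If staurosporine lowers the MIC80, I'll recommend keeping Pkc1, with genetic confirmation as the first milestone because other kinases could be responsible. If an isolate stays negative after the checks, I'll count that as a possible real limit on the cream's coverage.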